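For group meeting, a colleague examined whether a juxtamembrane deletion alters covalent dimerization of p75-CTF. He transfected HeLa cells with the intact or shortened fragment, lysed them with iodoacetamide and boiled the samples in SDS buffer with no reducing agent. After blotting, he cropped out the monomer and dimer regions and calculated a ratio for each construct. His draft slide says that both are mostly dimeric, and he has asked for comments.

The slide's conclusion is not yet supported, because weak monomer signal can come from the sample preparation. When no reductant is present, p75-CTF can smear along the lane at the expense of the monomer band, probably because aggregates trap it. Cropping would hide this, and iodoacetamide is no guarantee against it. He should look at the whole membrane.

The main correction is to repeat the blot with 1% β-mercaptoethanol in every sample being compared. Adding reductant may seem self-defeating, but the transmembrane Cys257 dimer withstands this amount, which clears the smear. Conventional 5% buffer may destroy the dimer, and DTT is no substitute, since purified dimers can be reduced by 20 mM.

The repeat should go as follows.

1. He should make cold lysates containing protease inhibitors and 10 mM iodoacetamide, adding a C257A transfection as a negative control.
2. Because support for 1% is limited to one group's practice, he should first load one lysate at 0%, 1% and 5%, with gaps to contain diffusion. Loss of dimer calls for a lower dose, while continued smearing calls for a slightly higher one.
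3. Both constructs should then receive the selected dose, with equal heating and equal time in sample buffer, so that they undergo the same partial reduction.
4. He should detect the intracellular domain, using an epitope outside the deletion. The intact fragment runs at about 25–30 kDa and its dimer at about 50 kDa. The latter must disappear with complete reduction and be missing from C257A.
5. If dimer is hard to see, 10 µM compound E for 16 hours provides a positive control, although γ-secretase inhibition changes the biology.

The revised slide should give the β-mercaptoethanol concentration and say only whether the deletion shifts the ratio. Even a clean blot cannot establish that the fragment is mostly dimeric inside cells.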